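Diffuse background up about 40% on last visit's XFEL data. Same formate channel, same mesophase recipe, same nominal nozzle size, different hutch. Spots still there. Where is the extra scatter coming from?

My best bet is the new hutch's beam path, particularly more air or helium around the sample, or scatter from windows and apertures. First check that the increase is real, though. Convert both datasets to photons, normalise by pulse energy at the sample and pixel solid angle, and plot radial averages against q. If Bragg intensities have also risen about 40%, you may simply have more flux or a different gain calibration.

If the excess remains, these are the likely sources:

1. Gas in the beam path gives a smooth background, strongest at low angles, that persists without sample. Improve the helium purge or vacuum, check for leaks, and shorten the exposed path before the beamstop.
2. Apertures, windows or the nozzle tip can catch the beam's wings, giving streaks, lopsided scatter or window rings. Realign the guard apertures, add shielding, or move the interaction point further from the tip.
3. More lipid in the beam strengthens the broad ring near 4.5 Å. Nominally identical nozzles can give different streams, and 70 µm instead of 50 would account for the whole increase. Measure the width on camera with the beam on, then adjust the sheath gas or change the capillary. If the stream is lumpy, compare sample temperatures first, since a much colder cubic phase can stiffen and pile up under the pulses.
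4. A larger focus or stronger halo illuminates more lipid around each crystal, worsening the ratio of spots to background. Ask for the measured profile and match the focus to your crystals.

The quickest test is a dark run, followed by a minute with beam and sheath gas but no stream, then a minute with the stream. Substantial scatter without the stream points to the first two causes, and an excess only with it points to the last two. If the beamtime is over, subtract last visit's normalised profile from this one and look at the shape, using any frames that missed the stream as blanks.

The data should still be usable. At equal signal, 40% more background costs the weakest reflections about 15% in signal to noise, which roughly 40% more patterns will recover.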